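Equal masses of different competitor DNAs can inhibit unequally

Sheared genomic DNA can inhibit a target-searching nuclease far more than the same mass of plasmid, and rate constants can hide the difference. Watch for this whenever you add background DNA to a cleavage or binding assay, especially if you borrow a dose from a protocol that used another competitor.

With Streptococcus pyogenes Cas9 and about 0.6 mg/mL competitor, plasmid and sheared salmon sperm DNA both slow the wild-type enzyme's fast phase a few-fold. With salmon DNA, however, cleavage levels off at only about a fifth of the target. Comparing rates alone, or normalizing each curve to its endpoint, makes the two competitors look alike. SpG and SpRY, variants with relaxed PAM recognition, cleave slowly amid plasmid but give no detectable product amid salmon DNA, so swapping competitors leaves you no rates to compare.

These variants are more sensitive than wild-type because they bind non-specific DNA more tightly and promiscuously. Even plasmid slows them at about 0.01 mg/mL and lowers their plateau at high doses. Why the two competitors differ is unknown. Salmon DNA's greater sequence diversity and exposed ends possibly supply more binding sites. Alternatively, something in the preparation, such as single strands or an impurity, could trap or inactivate the enzyme.

Before committing to a competitor, run your enzymes and guide with none, with plasmid and with your own sheared DNA at the same working mass. Read the fraction of total target cleaved at about 1 minute, 10 minutes and 2 hours.

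If the competitors differ or a curve is flat, the first thing to try is titrating each downward separately, before extending the incubation. For example, use 0, 0.01, 0.05, 0.2 and 0.6 mg/mL. Look for a dose at which every enzyme gives measurable product.

A workable analysis is to follow cleavage for up to 2 hours and fit two exponentials, or one if the second phase is poorly defined. Leave the amplitudes free, express them as fractions of total target and report them beside the rates.

Strong inhibition of both variants holds across guides and competitor doses and at low magnesium. The gap between competitors also extends to SpRY binding a target made easier to unwind. The low wild-type plateau is established for one salmon DNA preparation, dose, guide and buffer. With other conditions, genomic DNAs, chromatin or enzymes, run the comparison rather than assuming either the same collapse or none.

Treat two competitors as interchangeable only if both rate and plateau match under your conditions. Otherwise, choose each dose separately and report the competitor, dose, amplitude and rate together.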